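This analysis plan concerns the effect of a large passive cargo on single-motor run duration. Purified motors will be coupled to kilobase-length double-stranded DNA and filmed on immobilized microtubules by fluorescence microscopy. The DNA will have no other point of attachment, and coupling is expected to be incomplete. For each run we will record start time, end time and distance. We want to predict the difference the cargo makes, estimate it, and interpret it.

The usual first move is to compute the cargo's drag, find it well under a piconewton, and predict no difference. That overlooks what happens after detachment. A 3 kb DNA diffuses about tenfold more slowly than a motor, extending the opportunity to rebind. The time to diffuse a distance x is about x²/(2D), with D the diffusion coefficient, and it stays below a millisecond for tens of nanometers. Successive runs would therefore appear continuous.

1. We will plan for about 1.5 times the bare duration, as appropriate for kinesin-1 with 3 kb. Movie length, illumination and microtubule length will accommodate the tail even at twice the bare mean. The planning value is weakly supported and may vary with motor, cargo and salt.

2. We will label the DNA in a second color and classify every run by colocalization. This step matters most, because uncoupled motors may dominate a pooled average. They will instead serve as the internal control.

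3. We will fit both classes using the same minimum duration. We will resample runs within each class, refit, and report R = τ_cargo/τ_bare with its bootstrap 95% interval.

4. If R exceeds one, we will calculate p = 1 − 1/R, the probability that cargo turns an escape into an unseen rebinding. For example, R = 1.5 implies p = 1/3. This assumes short gaps and an unaltered intrinsic detachment rate. A single-exponential fit will not count against rebinding, since merging preserves that shape.

5. We will verify that velocity is unaffected and that DNA without motor does not stick to microtubules. Because rebinding is inferred, we will repeat the assay with shorter DNA or higher salt, either of which should move R toward one.

6. We will report the bare duration beside the cargo duration, which may be an inflated zero-load reference. We will not extend R to anchored tethers under tension, where detachments show up as backward slips unless they are below the spatial detection limit.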